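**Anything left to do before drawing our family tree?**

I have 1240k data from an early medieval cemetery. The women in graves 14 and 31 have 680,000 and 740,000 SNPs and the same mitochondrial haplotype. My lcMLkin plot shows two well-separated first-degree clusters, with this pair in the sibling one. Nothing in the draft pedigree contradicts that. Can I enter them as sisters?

**Best answer:** Not yet, because they could still be mother and daughter. lcMLkin can inflate k0, the proportion of the genome with no allele identical by descent, enough to put such a pair among siblings, even above 500,000 SNPs. Neither the frequency nor the cause is established, so run two checks even when the tree looks fine.

First, impute each woman separately with GLIMPSE and run ancIBD. For all your pairs, plot the count of segments over 12 cM against their total length. A mother and daughter share almost all the autosomes in a few huge pieces. Sisters share around three quarters, in more fragments.

Second, plot pseudo-haploid mismatches divided by overlapping SNPs along each chromosome. Call your unrelated average b. Widen 1 Mb windows until sqrt(p(1−p)/n), for rate p and n SNPs, is well under 0.25b. A steady 0.75b indicates mother and daughter, whereas long stretches at b, 0.75b and 0.5b indicate sisters. Compare secure pairs of similar coverage.

If both checks agree, trust them over the cluster. Otherwise, write "first degree, type unresolved".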